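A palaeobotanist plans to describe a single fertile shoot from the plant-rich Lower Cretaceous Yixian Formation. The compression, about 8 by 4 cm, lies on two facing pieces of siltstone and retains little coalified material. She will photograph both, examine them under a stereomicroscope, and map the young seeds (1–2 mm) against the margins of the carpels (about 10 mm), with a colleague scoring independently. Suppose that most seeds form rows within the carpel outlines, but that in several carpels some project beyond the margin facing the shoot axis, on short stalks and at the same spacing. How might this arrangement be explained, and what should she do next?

If this description proved wrong even though both scorers agreed, I would look for something that happened before the rock was split, since both see the same flattened image. Could seeds from another plant have settled on the shoot? In a plant-rich bed, one or two chance overlaps are plausible. But these strays would have to match the enclosed seeds, land along the same margin of several carpels, point their stalks towards it and adopt the same spacing. That is too much coincidence, so I can set it aside.

Could the seeds belong to the shoot but have been enclosed in life? That deserves more thought, because the margin facing the axis is where I would expect both the placenta and the suture. Splitting or compression would need to move a seed only a millimetre or two, and a lost flap of wall could make it seem to project. However, young seeds argue against normal dehiscence, and I would expect crushing to leave torn outlines or disordered seeds. Orderly stalked seeds favour an original arrangement, although with so little coalified material I am less sure of exposure than of attachment.

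My reading is that these are the plant's own ovules or young seeds, borne along the adaxial margin, with most enclosed and some probably exposed on incompletely closed carpels. That alone would not establish an evolutionary link between gymnosperms and angiosperms.

Next, I would have her overlay mirrored images of part and counterpart and trace each stalk to its insertion under low-angle and cross-polarised light, followed by uncoated, low-vacuum SEM of the best junctions. Stalks continuous with an intact margin would support exposure in life, whereas tears or a faint wall outside the seeds would favour original enclosure. She should record all this before any needle preparation, and describe the observed attachment separately from the inferred exposure.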